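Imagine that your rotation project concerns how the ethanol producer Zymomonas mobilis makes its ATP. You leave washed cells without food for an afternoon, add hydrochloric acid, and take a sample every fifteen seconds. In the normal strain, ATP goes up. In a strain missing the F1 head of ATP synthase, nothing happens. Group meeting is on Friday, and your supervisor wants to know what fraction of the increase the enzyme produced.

An ATP trace pools every reaction that makes or spends ATP in the cell. A mutant therefore serves as a blank only if its other reactions still work. Starved cells without F1 may struggle even with substrate-level phosphorylation. Cells without the FO channel, meanwhile, can handle sugar normally and still gain some ATP after acid. The evidence is thin and neither behavior is explained, so test your own strains.

Take wild type and both deletions, and divide each starved suspension three ways. One portion gets acid, one gets a mock addition, and one gets 5 mM glucose, which yields ATP without the synthase. For each pulse, find the change in ATP per biomass and remove the mock's change.

Now, which curves do you read first? You read the glucose curves. A mutant that responds feebly is disqualified. If one responds normally, subtract its acid response from wild type's to estimate, provisionally, what requires intact synthase. Its own rise remains unexplained. If both fail, give no fraction.

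On Friday, say that your result is consistent with synthase activity, but that general metabolic impairment remains possible.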